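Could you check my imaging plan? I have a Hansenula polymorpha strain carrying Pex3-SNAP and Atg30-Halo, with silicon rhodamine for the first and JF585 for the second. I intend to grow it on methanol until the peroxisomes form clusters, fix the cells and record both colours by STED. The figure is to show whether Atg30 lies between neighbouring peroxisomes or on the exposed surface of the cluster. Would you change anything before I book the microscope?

Keep your plan. In this yeast, Atg30-Halo gives a faint, sparse STED signal, which matters when you want to correlate its intensity with Pex3 along the membrane. For that job, you would start with Pex3-Halo in STED and Atg30-GFP in confocal mode. Your figure asks only which side of the peroxisome Atg30 occupies. That takes less signal, and its general location remains visible in STED. Use the Pex3 rings to identify shared and exposed faces, and see where the Atg30 dots fall. Book the session and record both colours by STED.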